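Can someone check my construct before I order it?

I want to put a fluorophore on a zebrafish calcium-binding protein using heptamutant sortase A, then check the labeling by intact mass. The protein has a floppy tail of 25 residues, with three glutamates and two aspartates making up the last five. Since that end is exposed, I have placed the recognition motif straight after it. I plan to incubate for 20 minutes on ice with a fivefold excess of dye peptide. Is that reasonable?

A quick test of that design would probably show little labeling, and you might wrongly blame the dye. Exposure does not guarantee reactivity, because an acidic run touching the motif can make sortase sluggish.

Put one glycine between your fifth acidic residue and the motif, and leave the customary glycine on the far side too. Then skip the ice and allow hours at room temperature. If your protein cannot last that long, use ten residues of glycine and serine, which may finish in around half an hour.

Those expectations assume a partner excess of a couple of hundredfold. Your fivefold excess could be slower or less complete, so try exactly that ratio on a small scale, withdrawing aliquots every 30 minutes for four hours. From deconvoluted peak areas, calculate labeled / (labeled + unreacted + hydrolyzed). A +41 Da acetonitrile satellite counts toward its parent peak. Stop once labeling no longer rises.

This advice comes from a narrow range of proteins and conditions, so trust your own time course first. Also compare calcium binding with the unmodified protein.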